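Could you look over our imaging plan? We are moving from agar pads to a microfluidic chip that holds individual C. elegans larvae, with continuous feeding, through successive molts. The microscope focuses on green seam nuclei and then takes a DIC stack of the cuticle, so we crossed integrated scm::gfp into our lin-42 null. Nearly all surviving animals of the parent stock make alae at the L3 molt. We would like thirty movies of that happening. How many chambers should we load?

Check the strain before choosing a chamber number. Multicopy scm::gfp can almost abolish precocious alae in lin-42 nulls, so the parent's frequency could promise movies you will never get. Try focusing on elt-5::his-24::mCherry, which seems to preserve the phenotype. Evidence is limited to one allele, so first run about 20 scorable marked mutants alongside 20 unmarked ones, equally fed and staged, focusing manually in DIC. Compare any alae and complete alae by Fisher's exact test. Then calculate loading from your imaging strain's own frequency, allowing for roughly three quarters arresting young.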